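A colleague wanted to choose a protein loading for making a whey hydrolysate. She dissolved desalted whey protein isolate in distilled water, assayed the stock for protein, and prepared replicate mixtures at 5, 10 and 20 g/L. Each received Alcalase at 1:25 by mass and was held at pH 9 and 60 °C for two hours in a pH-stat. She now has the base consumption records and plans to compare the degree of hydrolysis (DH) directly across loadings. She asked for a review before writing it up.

These data arise because cleaving peptide bonds at pH 9 releases protons, and the titrator records the base needed to neutralise them. The record reflects how well the enzyme works in the whole mixture, including anything that came in with the protein.

That matters with a crude material such as citrated plasma. Its salts and anticoagulant are diluted along with the protein, and its small solutes can lower measured DH by a third or more even at low loading. Such a stock needs dialysis and a fresh protein assay before a dilution series can show what the protein itself does.

Here, however, the substrate is a desalted isolate dissolved in distilled water. The small solutes have already been removed, so there is no reason to add dialysis. Her direct comparison is sound, and she should finish it as planned.

1. Confirm that the protein mass and enzyme dose for each vessel came from the assayed stock concentration.
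2. Read the base consumed between enzyme addition and two hours, leaving out the base used to reach pH 9 beforehand.
3. Calculate DH (%) = 100 × V × N / (m × α × h), where V is base volume in mL, N is its normality and m is protein in grams. Use α = 0.992 for these conditions and the customary whey value of h = 8.8 meq/g.
4. Plot DH against loading, and judge any differences against the scatter among replicates.
5. If peptide size matters for the product, stop further reactions at a matched DH and compare their size distributions, since equal DH does not guarantee equal peptides.

She can report a reproducible trend as an effect of loading under these conditions. If DH is flat, she can choose the loading on throughput and peptide profile.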